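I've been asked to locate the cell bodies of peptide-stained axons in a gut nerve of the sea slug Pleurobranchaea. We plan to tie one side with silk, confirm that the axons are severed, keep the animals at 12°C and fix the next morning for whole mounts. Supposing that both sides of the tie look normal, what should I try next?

Most people would blame a loose knot, but we will have confirmed severance. What bothers me is that everything hangs on one endpoint, chosen with a speedy process in mind. Until enough time passes, a sluggish effect and a missing one give identical readings. Morpholinos that alter RNA splicing act within days in flat cultures but can take weeks in lab-grown retina, where an early harvest makes a good one look useless.

Our next-morning fixation assumes rapid transport and pileup. If the visible change comes later, I could abandon a sound method. In the Aplysia esophageal nerve at about 15°C, one day shows nothing, two days are inconsistent, and three reveal fading on the disconnected side, probably through degeneration. That evidence is thin, and for my colder animals of another species it only raises a suspicion.

So I'll keep the surgery as it is and fix groups at three days and later, say six and nine if they stay healthy. I'll judge each segment against the untied nerve, looking for lost staining even if nothing brightens.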